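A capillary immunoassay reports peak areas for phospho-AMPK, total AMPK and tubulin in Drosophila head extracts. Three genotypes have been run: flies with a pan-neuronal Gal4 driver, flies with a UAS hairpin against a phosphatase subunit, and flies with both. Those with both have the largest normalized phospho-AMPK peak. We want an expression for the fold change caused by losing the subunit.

Begin with what produces a peak. Its area depends on the extract loaded and its phospho-AMPK content. Dividing by tubulin removes loading and leaves a signal S.

Let B be the baseline, H the factor due to expressing a hairpin at all, and G the factor due to losing the subunit. With matched backgrounds and negligible leak, we have:

S(driver only) ≈ S(undriven) ≈ B

S(knockdown) = B × H × G

The customary ratio therefore equals H × G. It gives G only when H is 1, yet with neuronal hairpins H can be around 2 to 3. A second hairpin brings its own H, and measuring the transcript says nothing about H.

Separating the factors requires a genotype with H but with G equal to 1. The same driver crossed to a hairpin without a fly target, such as one against GFP, provides it:

S(GFP hairpin) = B × H

H = S(GFP hairpin) / S(driver only)

**G = S(knockdown) / S(GFP hairpin)**

If H were 2.5, an apparent tripling would thus mean a G of just 1.2.

The cancellation assumes that both lines share B and H, which dictates the procedure. Match background, vector, hairpin type and insertion site. Rear all genotypes together, including the original controls, and assay them in the same runs. Because matching is imperfect, also drive two or three hairpins against unrelated genes to gauge variation among lines.

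Using independent biological replicates, test the difference in mean log S between knockdown and GFP hairpin. Exponentiate that difference and its confidence limits to obtain G and its interval. A value within the control hairpins' spread is inconclusive, while one clearly beyond it should be verified with a mutant or tissue-specific CRISPR.

Always measure H yourself. Its rough size rests on little evidence and may change with the driver or with normalization to total AMPK.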